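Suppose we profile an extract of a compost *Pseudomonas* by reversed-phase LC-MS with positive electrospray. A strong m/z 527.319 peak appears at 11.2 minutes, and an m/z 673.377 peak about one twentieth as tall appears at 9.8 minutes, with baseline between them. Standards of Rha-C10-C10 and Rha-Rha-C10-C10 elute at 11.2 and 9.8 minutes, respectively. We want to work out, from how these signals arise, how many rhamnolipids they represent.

The column sorts molecules first, and the source ionizes them afterward. Any ion made in the source therefore inherits the retention time of the material that supplied it.

It follows that a weak di-rhamnolipid signal is suspect when it appears only beneath its same-chain mono-rhamnolipid. That happens in Arctic *Pseudomonas* extracts, whose purified peaks show only mono-rhamnolipid by NMR.

Here the gap is 11.2 − 9.8 = 1.4 minutes. The heavier compound reached the source separately, at its own standard's time, so the later mono-rhamnolipid peak cannot account for it. Report both rhamnolipids as usual.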